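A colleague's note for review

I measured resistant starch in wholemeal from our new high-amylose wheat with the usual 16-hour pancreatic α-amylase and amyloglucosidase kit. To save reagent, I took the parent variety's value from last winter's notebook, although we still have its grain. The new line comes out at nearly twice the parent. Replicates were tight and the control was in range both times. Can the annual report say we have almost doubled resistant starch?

These data do not yet establish even which wheat is higher. Changing only the pancreatic α-amylase lot can double a wholemeal's result, even at the same labelled activity. Kit controls can stay essentially unchanged, and tight replicates show only precision.

1. Look up the lot of the α-amylase itself for both dates. Treat unknown lots as not directly comparable, and reserve enough of one lot for the whole job.
2. Mill both wheats identically and assay them together, with at least three biological replicates each, on a dry-weight basis.
3. Put stored aliquots of normal and high-amylose reference wholemeals beside the kit controls in every run.
4. Repeat the comparison with a second lot. This is essential to your claim, because flours shift by different amounts, and a near doubling with one lot can almost vanish with another. If the lots disagree, report each and claim only what both support.
5. Before moving routine work to another lot, test old and new on identical flours over several runs, holding other reagents constant. For each flour, calculate d = ln(new result / old result) per run. The lot factor is exp(mean d), with confidence limits exp(mean d ± t × SD/√n), where n counts runs and t has n − 1 degrees of freedom.
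6. Use a common correction only if the factors agree across flours. If they differ, or last winter's enzyme is gone, reassay retained samples together.
7. To explore a discrepancy, digest starch purified from the same grain with both lots. If the starch agrees and the wholemeal does not, the flour matrix is implicated, although the mechanism is unproven. Do not report the starch value as the flour's.

The evidence behind this caution is limited, and it cannot tell us how often lots differ or which is accurate. Hold the sentence until step 4 is done.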